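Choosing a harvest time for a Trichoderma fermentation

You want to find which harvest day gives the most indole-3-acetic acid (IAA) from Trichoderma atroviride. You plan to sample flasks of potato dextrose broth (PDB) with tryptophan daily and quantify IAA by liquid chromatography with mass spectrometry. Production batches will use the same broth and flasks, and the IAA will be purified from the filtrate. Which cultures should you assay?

The usual approach is to assay PDB cultures, and its flaw appears when the result is used to explain root growth on another medium. Some Trichoderma strains that yield IAA in PDB with tryptophan yield none detectable in dilute liquid plant medium, so such claims need both media tested and the co-culture measured.

Here, production itself runs in PDB, so your samples represent the process directly. Sample replicate flasks daily, quantify against IAA standards, subtract an uninoculated broth blank, and harvest on the day with the highest yield.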